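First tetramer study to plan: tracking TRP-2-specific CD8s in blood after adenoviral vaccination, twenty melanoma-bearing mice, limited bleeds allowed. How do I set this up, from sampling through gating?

I'd stain whole blood with a PE-labeled H-2Kb TRP-2 (180-188) tetramer, assuming C57BL/6 mice. Randomize by tumor size into ten vaccinated and ten empty vector mice, and bleed at baseline and days 7, 14 and 21. Adenoviral responses usually peak around two weeks, so protect that bleed, and vaccinate early enough that controls haven't reached their endpoint.

Collect 50 µL from the saphenous or submandibular vein into EDTA and mix immediately. Four bleeds total 200 µL, so check your protocol's cumulative limit, and drop baseline first if needed. Put ten mice in each staining batch at most while learning, balancing the groups.

Lyse red cells, wash, and add Fc block and a fixable viability dye. Stain with tetramer for 20 to 30 minutes at room temperature in the dark, starting around 1:100. Then add CD45, CD3, CD8, CD44 and a CD4/CD19 dump for 20 minutes on ice, wash twice and acquire that day. Use the CD8 clone your tetramer supplier recommends, often KT15, because 53-6.7 can increase nonspecific Kb tetramer binding. Spin the tetramer hard beforehand to remove aggregates.

Gate on stable acquisition time, lymphocytes, singlets, live CD45-positive cells, dump-negative CD3-positive cells and CD8s, then plot tetramer against CD44. Set the gate using empty vector mice and an irrelevant Kb tetramer, since an FMO underestimates background. Run the whole tube, aiming for 10,000 CD8s or more, as responses may be below 1%. Treat clusters under about 20 events cautiously. Report percentage of CD8s, adding counting beads for absolute numbers, and use a mixed model to accommodate mice lost to tumor growth.

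Before starting, titrate everything on splenocytes from two spare vaccinated mice and freeze the remainder as positive controls. TRP-2 cells can be dim, in which case 50 nM dasatinib for 30 minutes at 37°C before staining helps. At the endpoint, stain spleen and tumor too, and confirm function by peptide restimulation and IFNγ staining.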